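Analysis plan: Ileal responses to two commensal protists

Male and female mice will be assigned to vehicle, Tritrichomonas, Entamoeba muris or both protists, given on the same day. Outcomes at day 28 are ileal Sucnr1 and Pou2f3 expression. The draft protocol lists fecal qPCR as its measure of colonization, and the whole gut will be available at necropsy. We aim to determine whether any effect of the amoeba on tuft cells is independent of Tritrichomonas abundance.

The only abundance measure in the draft comes from feces, which can look unchanged when a competitor has reduced Tritrichomonas in the cecum. Adjusting for it could make a loss of protists appear to be an independent effect of the amoeba. Cecal burden, which tracks tuft transcripts, will therefore be the primary covariate.

We will extract about 150 mg of cecal contents per animal, with bead-beating on either side of a five-minute incubation at 95°C. Ribosomal DNA copies will be read from an amplicon standard curve starting at 10⁷ copies. Feces will be processed identically.

Each transcript will be plotted against both measures and fitted as expression ~ cecal burden + group + sex. A group difference remaining at overlapping burdens will prompt metabolic and immune follow-up. Lower burden along a common line will be reported as an association that leaves other mechanisms possible.

We will not adjust for ileal copies, which amplify inconsistently, or cecal succinate, which can persist despite a diminished response. Because prior evidence is thin, both plots will be published.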